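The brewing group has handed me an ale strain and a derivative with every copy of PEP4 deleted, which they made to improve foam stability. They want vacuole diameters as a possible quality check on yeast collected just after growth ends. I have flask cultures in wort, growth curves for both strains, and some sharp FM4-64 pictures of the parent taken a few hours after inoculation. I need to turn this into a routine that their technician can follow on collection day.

I should start with a chase of about 3 hours and establish the deletion strain's time separately. Those sharp pictures came from growing cells, where 30 minutes suffices. Dye delivery slows in early stationary phase, and cells without Pep4 lag further, often remaining partly labelled at 3 hours. Measuring dye still in transit would give me spuriously tiny vacuoles.

The support for that timing is slim and qualitative, and I cannot assume it transfers to ale yeast in wort. I will therefore give both strains 2 µM dye for 5 minutes, wash, and inspect them after 3, 4 and 5 hours at 30 °C, using their own filtered spent wort at every stage. I will record how many cells show rims matching transmitted light and how many show surface staining or dots.

The routine will specify each strain's shortest reliable chase, offset starts so that culture ages match at imaging, and a parent sample at the longer time. If the derivative never clears, we will measure it by transmitted light and record the poorly stained proportion.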